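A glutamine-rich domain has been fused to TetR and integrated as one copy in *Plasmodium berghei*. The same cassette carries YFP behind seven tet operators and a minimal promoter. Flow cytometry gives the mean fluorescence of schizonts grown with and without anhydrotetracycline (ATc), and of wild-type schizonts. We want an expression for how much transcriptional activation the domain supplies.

The customary estimate is untreated minus treated fluorescence, but this assigns the domain any expression caused by TetR itself. To see why, split the untreated signal into autofluorescence A, promoter leak L, the effect of bound TetR T, and the domain's increment D:

F = A + L + T + D.

Fully effective ATc releases the entire protein, leaving A + L. The drop is therefore T + D. In *P. berghei*, T can account for essentially all of it, and no amount of replication separates the terms.

Isolating D takes a second single-copy line that lacks only the domain, with matching locus, promoters, reporter, stage and TetR abundance. Untreated, it gives

C = A + L + T.

Hence D = F − C. Wild type supplies A, so fold activation is (F − A) / (C − A). When C − A approaches zero, this ratio becomes unstable and F − C should be reported.

The domain is demonstrably active only if F significantly exceeds C across independent experiments. Because T has no known mechanism and may vary with reporter design, C must be measured.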